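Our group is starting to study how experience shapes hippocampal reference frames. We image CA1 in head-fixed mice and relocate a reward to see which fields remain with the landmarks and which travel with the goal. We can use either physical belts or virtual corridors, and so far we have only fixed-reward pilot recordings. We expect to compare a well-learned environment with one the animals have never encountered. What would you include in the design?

Above all, include a third test, in the second environment after the animals have run as many laps there as in the first. Your two conditions differ in order as well as familiarity, and further training removes only the familiarity difference.

This matters because a second environment can produce mostly goal-referenced coding that outlasts its novelty. That evidence is confined to one study on tactile belts. In virtual reality, spatial coding may persist with only a small gain in goal coding. Nobody knows why labs differ, so check on whichever apparatus you choose.

Counterbalance the environments, train with a fixed reward, and collect the baseline before any second-environment exposure. At all three stages, record roughly 100 laps before and after moving the reward half a track. Calculate each animal's fractions of stationary, reward-following and intermediate fields. Also retest controls that remain in the first environment. If you can afford separate cohorts, make every test an animal's first reward move.

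Read recovery toward baseline as support for novelty, and a sustained bias as support for history. Never merge the two trained environments into one familiar condition.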